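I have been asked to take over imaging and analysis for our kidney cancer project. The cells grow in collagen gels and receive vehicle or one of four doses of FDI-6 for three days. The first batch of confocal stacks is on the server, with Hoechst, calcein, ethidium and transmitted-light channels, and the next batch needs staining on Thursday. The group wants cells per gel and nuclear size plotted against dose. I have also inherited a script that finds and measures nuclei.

These stacks record where dye lights up, and after a high dose of FDI-6, something like half the cells may show no Hoechst signal. Ethidium may not mark them either. The script would silently drop those cells, count fragments as extra cells, and measure whichever nuclei remained visible. I need to define cells by their bodies.

On Thursday I will stain live gels for 30 minutes with 2 µM calcein-AM and 4 µM ethidium homodimer-1, adding 5 µg/mL Hoechst 33342 for the final 8 minutes. I will keep collecting transmitted light.

The crucial change is to segment calcein without nuclear seeds. I will add ethidium-positive dead cells, flag bodies visible only in transmitted light, and skip roundness filters, which would discard thin cells. Each body gets one row. Inseparable clusters get reported separately as colonies, by number and size.

Then I will segment DNA independently and assign each piece to its body, recording fragment count, total nuclear size, and a status of intact, fragmented or undetectable. Undetectable nuclei get missing size and shape values, since zeros would distort the averages. Thresholds will come from background and vehicle cells at matching depths, but I must look at treated cells before choosing a debris cutoff.

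For each gel I will report total cells, the fragmented fraction, and f = cells without a detectable nucleus / all cells. The size plot describes only 1 − f of the population, so f goes beside it.

My checks are blinded manual body counts in every condition, f near zero in vehicle, full stacks for out-of-plane nuclei, and unstained treated gels for compound fluorescence. Evidence for the effect's size is narrow, so ours may differ. Before claiming DNA loss, I need another DNA dye or lamin staining after fixation, because quenching, uptake or efflux could explain the darkness. Nor will calcein tell me whether these cells can divide.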